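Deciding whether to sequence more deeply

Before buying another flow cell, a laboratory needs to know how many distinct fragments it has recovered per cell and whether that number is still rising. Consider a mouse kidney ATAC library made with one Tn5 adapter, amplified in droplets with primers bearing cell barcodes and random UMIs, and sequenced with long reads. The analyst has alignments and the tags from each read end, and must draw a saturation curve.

The curve depends on which reads enter it. Most reads with two barcodes will repeat the same UMI, probably because strands fold back and copy their own tags. Rejecting these normal products as improbable coincidences can remove about half the usable data, although the share needs measuring on each platform.

Orient both tags alike, and call UMIs matched at an edit distance that within-cell shuffled pairs seldom achieve. Correct matched copies against each other. Retain matched, unmatched and single-barcode reads, then subsample at increasing depths and plot distinct fragments, defined by cell barcode and insertion coordinates.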